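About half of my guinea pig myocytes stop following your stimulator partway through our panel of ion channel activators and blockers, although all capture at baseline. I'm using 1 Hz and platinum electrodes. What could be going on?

Most likely, some of your drugs are raising the excitation threshold above your stimulus setting. Sodium channel blockers do this directly, and potassium channel openers can too. Threshold varies with cell size and orientation, so a voltage that just captures everything at baseline can easily lose half the cells later. Start at about 1.5 times threshold with 2 to 5 ms pulses.

When a cell drops out, briefly raise the voltage by 25 to 50%. If it resumes, threshold has shifted, and recovery on washout points to the drug. If it stays still but looks healthy, it may be firing without contracting, as happens with calcium channel blockers. Calcium transients disappear too, so confirming this takes a voltage dye or electrode. If it follows every other beat, try 0.2 to 0.5 Hz. Recovery suggests prolonged refractoriness from potassium channel block or sodium channel activation, or use-dependent sodium block. Waves, shortening and rounding instead indicate calcium overload, which calls for a lower dose or shorter exposure.

The other main possibility is that failure depends on elapsed time, through rundown or electrode polarization. The quickest check is a vehicle-only run with identical timing and solution changes. If that also fails, put fresh cells in without changing the settings. Good capture points to rundown, so shorten the protocol. Poor capture points to the rig, so clean the electrodes, clear any bubbles and keep the bath depth constant. Even platinum polarizes, so use biphasic pulses if available and keep perfusion running. If the problem persists, check the output across the filled chamber with an oscilloscope and differential probe, and contact us if it sags.

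For the next run, use one compound per coverslip, or at least vary the order, since many channel drugs wash out slowly and their effects accumulate. Measure threshold before and after each compound, which turns lost capture into a useful measure of excitability.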